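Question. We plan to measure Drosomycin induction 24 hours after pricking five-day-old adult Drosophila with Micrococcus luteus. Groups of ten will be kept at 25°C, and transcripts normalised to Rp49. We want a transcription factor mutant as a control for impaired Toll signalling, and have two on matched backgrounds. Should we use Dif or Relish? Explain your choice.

Model answer. A mutant is being used to represent one lost function, which is risky if the affected part supports another. An influenza polymerase mutation aimed at RNA cap binding also disrupts a host contact, which probably explains some of its effect on mobility.

The corresponding concern is that these transcription factors cross their textbook boundaries. In S2 cells, Spätzle-induced Drosomycin reporter activity can need Relish and Dorsal, with little need for Dif. Reports differ, so users of those cells should check, assigning pathways through upstream MyD88 and Imd knockdowns.

This experiment uses adult flies, however, where Dif is established as the main Toll effector. The cell culture exception gives no reason to change that assignment. Choose the Dif mutant, compare it with challenged and unchallenged wild-type flies as usual, and expect reduced Drosomycin induction.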